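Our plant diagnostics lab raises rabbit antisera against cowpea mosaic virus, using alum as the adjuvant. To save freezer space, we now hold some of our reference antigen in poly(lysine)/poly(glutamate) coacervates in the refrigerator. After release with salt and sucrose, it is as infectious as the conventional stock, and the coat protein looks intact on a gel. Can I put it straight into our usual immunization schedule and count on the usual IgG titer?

Best answer: Plan for a weaker antiserum, and keep using conventional stock for essential batches until you have compared them. Neither infectivity nor a gel tells you how well a rabbit's B cells will see the capsid. Release leaves the polypeptides in your sample, where they may shield epitopes or take up binding space on alum. I would not count on any adjuvant bonus from the poly(lysine).

This is a cautious extension of slim evidence to another nonenveloped virus, with no established mechanism or correction factor.

To check it, immunize at equal antigen and alum doses with conventional stock, stock in your salt and sucrose solution, that mixture plus polypeptides, and coacervate-derived antigen. Keep everything unheated and include a polymer-only control. The successive differences help locate any loss in the vehicle, the polymers, or encapsulation itself.

Run serum dilutions against native virus and report the coacervate-to-conventional ratio of geometric mean titers with its confidence interval. Decide in advance what ratio you can tolerate, and switch only if the whole interval lies above it.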